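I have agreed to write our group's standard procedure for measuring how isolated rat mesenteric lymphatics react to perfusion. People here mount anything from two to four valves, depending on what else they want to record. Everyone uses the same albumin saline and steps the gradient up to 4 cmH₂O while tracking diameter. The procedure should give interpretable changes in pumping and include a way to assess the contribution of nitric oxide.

Use two-valve segments by default, give longer ones 1 mM luminal L-arginine, and keep L-NAME for separate vessels without the supplement. I will put that at the top, because treating all lengths alike would make healthy preparations look defective. Most short segments slow with flow, whereas those with three or four valves seldom do unless given this nitric oxide precursor. Low shear is the presumed reason.

For everyone, I will specify 45–60 minutes of equilibration at 37°C and 3 cmH₂O, followed by two-minute steps at 3/3, 4/2 and 5/1 cmH₂O. Amplitude must regain at least 75% of baseline within ten minutes back at 3/3. Supplemented results must be marked as enhanced.

For blockade, I will prescribe paired runs in short segments, separated by 20–30 minutes of 100 µM L-NAME. Extra arginine often defeats that dose, and untreated long segments have almost no response to block.

The supporting data are sparse, and wider pipettes or steeper gradients might make arginine unnecessary. I will check that before circulating the procedure.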